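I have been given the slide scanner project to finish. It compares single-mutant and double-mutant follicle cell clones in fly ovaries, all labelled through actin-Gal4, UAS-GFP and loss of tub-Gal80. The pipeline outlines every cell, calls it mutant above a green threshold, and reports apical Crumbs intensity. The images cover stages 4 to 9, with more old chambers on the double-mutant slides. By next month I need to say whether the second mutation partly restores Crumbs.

The age imbalance worries me most. Starting at stage 6, GFP can come on in cells that still have Gal80, probably because actin-Gal4 gets too strong. Those cells have normal Crumbs, so the older double-mutant sample could look rescued for no genetic reason.

My first job is therefore to stage every chamber and rerun the comparison within stages 4 and 5. I will flag everything older as having uncertain genotype. Filtering out small patches won't help, since real clones induced late are small too.

The stage boundary comes from one lab's unquantified observation, so I need matched flies without FLP, reared at the same temperature, then stained and scanned identically. Unshocked siblings could contain spontaneous clones and would be less informative. At each stage, I will take the green fraction L in controls and G in experimental chambers. The mutant fraction is about m = (G − L)/(1 − L), and the share of wrong green calls is f = 1 − m/G. The measured Crumbs deficit shrinks to roughly (1 − f) of its real size. That is only a guide, assuming equal leakage and that every mutant is green. I won't trust a higher threshold unless it separates leaky cells from independently verified mutants.

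For stages 6 to 9, I need new clones identified by missing ubiquitin-driven nuclear GFP. Unfortunately, pipetting damage can remove both GFP and Crumbs while sparing Armadillo, which would look convincing. I will separate ovarioles with needles and use 1000 µl tips only after fixation. Then I will inspect patches for twin spots, ignoring polar and stalk cells, query residual GFP or dim neighbouring nurse cells, and drop patches with condensed DNA and diffuse nuclear signals. Some damage may escape me, so ovaries that cannot make clones get identical handling.

Finally, I will compare penetrance between the labelling schemes, stage for stage. Rescue becomes credible if it survives independent marking.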